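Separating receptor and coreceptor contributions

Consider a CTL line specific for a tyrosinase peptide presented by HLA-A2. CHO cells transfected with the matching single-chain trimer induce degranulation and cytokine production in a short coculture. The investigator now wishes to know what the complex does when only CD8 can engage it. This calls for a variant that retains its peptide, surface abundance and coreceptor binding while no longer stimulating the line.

The preferred first candidate is V152E, a valine-to-glutamate change in the α2 helix, numbered on the mature heavy chain. It can eliminate activation through unrelated TCRs while preserving surface display and CD8 function.

The better-known K66A is less dependable. Receptors differ in how much they rely on each contact, and T cells need so little stimulation that a partly damaged ligand often remains active. K66A may also depress expression, possibly by loosening peptide binding, and a covalent linker is no guarantee against this. The resulting control can be both stimulatory and mismatched in density.

Make V152E in the tyrosinase trimer, transfect transiently and coculture for about three hours. CD107a, IFN-γ and TNF must all return to the untransfected baseline. Repeat with stable clones whose HLA-A2 levels are high and equal to wild type. Finally, verify CD8 function by showing that a nonstimulatory trimer bearing V152E enhances the response to a little coexpressed agonist.

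These checks matter because the evidence extends to only two specificities in CHO cells. Transfer to other alleles should not be assumed.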